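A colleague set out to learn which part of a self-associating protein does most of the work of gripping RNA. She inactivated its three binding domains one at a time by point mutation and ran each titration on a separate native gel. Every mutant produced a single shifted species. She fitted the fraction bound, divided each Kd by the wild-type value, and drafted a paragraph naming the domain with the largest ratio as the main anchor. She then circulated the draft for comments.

This ranking could name the wrong anchor, because each ratio may compare different kinds of particle. A protein with a disabled domain can gather on RNA in a larger, slower complex despite its reduced affinity, apparently by multimerizing. Avidity could then hide part of the defect, or sequestration of protein could exaggerate it. A single species does not exclude this, and separate gels make slower migration easy to miss.

She should rerun the variants together, with dilute and concentrated wild type as markers. Most importantly, she should measure each complex by gel filtration at no fewer than three protein concentrations covering its transition, locating the protein by immunoblot. RNA-only and protein-only runs will show where the components elute. If apparent mass keeps increasing, multimers are likely. If it holds steady, she should still check that the stoichiometry matches wild type, using light scattering if necessary.

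Only matching complexes belong in a ranking by ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. The rest should appear as apparent Kd values with sizes, cross-checked with deletion constructs confirmed to be monomeric.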